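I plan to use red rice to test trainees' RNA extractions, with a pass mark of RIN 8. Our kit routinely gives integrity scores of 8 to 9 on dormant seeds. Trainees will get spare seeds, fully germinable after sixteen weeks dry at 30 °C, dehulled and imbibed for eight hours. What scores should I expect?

Starch is the usual worry, but your kit already copes with this grain. However, your benchmark comes from material with another history, and organisms retain the effects of earlier conditions. Predatory bugs recently given rich food eat far fewer poor prey than bugs kept on those prey, probably because they have reserves, so one group's figure mispredicts the other's.

Your dormant seeds may likewise mispredict the stored ones, and you would fail competent trainees.

Expect about 6 to 7. That much warm afterripening costs red rice roughly two RIN units, probably partly through RNA damage, even though germination is complete. Eight hours in water won't undo it, so the score will reflect seed treatment as well as skill. Give the trainees dormant seeds, or extract both lots side by side yourself and set a pass mark for each.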